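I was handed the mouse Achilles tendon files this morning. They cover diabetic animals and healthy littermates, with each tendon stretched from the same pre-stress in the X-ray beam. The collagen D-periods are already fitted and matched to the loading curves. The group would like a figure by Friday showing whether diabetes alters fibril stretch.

A quick strain plot could make fibrils that start shorter look as though they end up longer. Concentrated methylglyoxal can shrink the starting period by 1–2 nm, but I can't assume diabetes does.

I'll therefore compare D₀ first, judging any gap against healthy extension to yield. If it's negligible, I'll keep (D − D₀)/D₀. If it isn't, my figure will show stress against absolute D. I'll then test D at 0.2% offset yield and the maximum slope of smoothed fibril stress against D, in MPa/nm, leaving percentages for a side panel.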